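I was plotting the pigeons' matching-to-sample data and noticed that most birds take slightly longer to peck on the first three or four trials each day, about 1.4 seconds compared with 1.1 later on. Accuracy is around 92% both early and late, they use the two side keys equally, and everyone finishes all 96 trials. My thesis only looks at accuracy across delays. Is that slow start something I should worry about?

No, that looks like an ordinary warm-up effect. Pigeons often respond a little more slowly for the first few trials as they settle into the chamber after handling, and 0.3 seconds is a small difference. Your thesis measure is accuracy, which is the same early and late, and the balanced key use and completed sessions suggest well-trained, motivated birds.

Keep all 96 trials, leave the procedure as it is, and carry on with your analysis of accuracy across delays. If you show the latency plot, one sentence noting the slower start with unchanged accuracy is enough.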